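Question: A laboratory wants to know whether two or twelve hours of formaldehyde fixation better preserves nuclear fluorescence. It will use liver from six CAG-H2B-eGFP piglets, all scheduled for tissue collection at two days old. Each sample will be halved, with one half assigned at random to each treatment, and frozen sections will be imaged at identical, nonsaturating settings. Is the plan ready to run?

Model answer: The animals strongly express a modified version of an essential protein, and such an excess can cause harm that is invisible early in life. With this construct, apparently normal piglets can develop severe neurodegeneration at three to five months, probably from the dose of histone fusion. A breeding herd would therefore call for the dimmer, heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region.

To spoil an experiment, however, that harm must either remove animals before they are needed or distort the comparison. These piglets are sampled at two days. Hidden changes might already have begun, but both halves of each sample share them, along with the same expression level. They cannot account for a difference between fixation times. Run the plan as written, and compare intensities within each pair.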